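A plate of fission yeast can be crowded with colonies even though a nuclease has cut nearly every founding cell's DNA. When the break lies near a dispensable chromosome tip, cells rebuild the end by recombination and survive. Death requires both cutting and failed rescue, so, like any test with a second condition, it understates the first.

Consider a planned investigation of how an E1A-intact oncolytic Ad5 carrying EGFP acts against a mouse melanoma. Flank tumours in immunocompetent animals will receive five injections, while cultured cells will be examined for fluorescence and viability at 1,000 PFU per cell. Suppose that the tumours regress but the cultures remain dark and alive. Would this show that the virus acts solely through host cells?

The argument excludes an event because its possible consequences are missing, although each has conditions of its own. Viral entry corresponds to the DNA break, and the healthy monolayer to the crowded plate. Entry would be underestimated, and a contribution from infected tumour cells dismissed untested. Only the logic carries over, since no chromosome rescue is involved.

In mouse melanoma, infection can arrest after early gene expression. Cells without EGFP, hexon or killing can nevertheless express E1A, display more MHC I and CD80, and respond in vivo. Blot for E1A at 24 and 48 hours, with immediately washed and permissive human controls. Stain live cells for both surface proteins at about 100 PFU per cell, without gating on EGFP. New E1A would not prove what causes regression, but would require keeping this line classed as infected.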